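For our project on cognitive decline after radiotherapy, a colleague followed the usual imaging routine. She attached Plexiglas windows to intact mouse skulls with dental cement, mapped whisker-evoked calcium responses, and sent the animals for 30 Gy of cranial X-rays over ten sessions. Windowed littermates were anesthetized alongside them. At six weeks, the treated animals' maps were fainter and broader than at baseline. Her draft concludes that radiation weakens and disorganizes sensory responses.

The conclusion does not yet follow, because the windows were irradiated along with the brains. A Plexiglas and cement assembly can lose optical quality over this regimen, even though acrylic by itself tolerates radiation well. A hazier window would make a healthy response look fainter and broader. The littermates account for anesthesia and elapsed time, but their implants never met the beam, and the baselines predate it.

I recommend a new cohort, randomized at the same age to treatment or sham anesthesia, with no implants until all ten fractions are finished. Fit windows in both arms once scalp condition and weight allow. One to two weeks is a reasonable, though untested, wait. After recovery and a week of head-fixation training, image both arms on the same schedule and compare between them. Losing the pretreatment map is a price worth paying.

Meanwhile, she should compare vessel edges, reflectance, and raw fluorescence across her existing sessions. Evidence for window damage is limited and unquantified, so she should not dismiss the finding either. Electrical recordings of whisker responses could establish a neural deficit independently.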